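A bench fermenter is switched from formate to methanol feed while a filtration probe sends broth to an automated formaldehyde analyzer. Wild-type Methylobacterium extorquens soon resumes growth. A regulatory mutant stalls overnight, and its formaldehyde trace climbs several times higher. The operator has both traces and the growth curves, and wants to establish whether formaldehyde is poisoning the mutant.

The probe filters out the cells, so the analyzer sees only what they have released. Ignoring dilution, that signal rises at a rate equal to cell density × net release per cell. In a simple model, release per cell is k × (inside concentration − outside concentration), where k describes ease of escape. A larger internal pool or a larger k can therefore produce the same trace. Either could accompany a stall, through poisoning or lost carbon, so the inside concentration needs its own measurement.

Breaking cells dilutes their formaldehyde into a known volume. Conservation of that amount gives:

Inside concentration = lysate concentration × resuspension volume ÷ (cells harvested × mean cell volume).

To obtain these terms, rerun both strains from an OD600 near 0.2, since stalled cells add little biomass. Match lanthanides, which can lower internal peaks. Every two to three hours, draw over 5 mL of unfiltered broth, record OD600 and plate for viability. Estimate cell number and size by microscopy.

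Promptly spin 5 mL at 16,000 × g and remove all liquid, saving it for Nash and formate assays. Resuspend in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, piloted so that wild type clearly exceeds the blank. Bead-beat five times for one minute, icing for two minutes after each round, and spin out debris.

Incubate triplicate 50 µL portions with 50 µL of 34 mM Purpald in NaOH for 20 minutes. Add a fixed volume of 33 mM sodium periodate and read at 550 nm against fresh 0.1–100 µM standards. Check spike recovery and carryover, which equals residual broth volume × outside concentration.

An internal excess over wild type with falling viability supports poisoning. A normal pool and steady viability, with high external formaldehyde and formate, suggest carbon loss. Both interpretations remain correlational.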